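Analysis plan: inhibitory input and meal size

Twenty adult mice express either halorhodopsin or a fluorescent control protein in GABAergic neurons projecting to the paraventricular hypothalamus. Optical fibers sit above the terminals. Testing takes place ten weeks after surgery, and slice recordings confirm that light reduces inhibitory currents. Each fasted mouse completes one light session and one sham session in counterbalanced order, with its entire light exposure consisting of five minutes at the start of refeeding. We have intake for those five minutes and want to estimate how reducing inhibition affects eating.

Interpretation depends on how long the neurons go without inhibition. When it is removed for weeks, as with adult deletion of GABA-A γ2, cells can appear merely overactive at four weeks and die by eight to twelve. Late feeding changes may then reflect a lesion, and survival must be verified through the endpoint.

Here inhibition is reduced for five minutes, and intake is measured during those same minutes. The ten weeks after surgery allow opsin expression while inhibition remains intact. There is no sustained disinhibition, so we will use the standard analysis without adding a degeneration time course.

For each mouse, we will subtract sham intake from light intake. We will compare these differences between opsin and control animals using Welch's t test and report the difference in means with its 95% confidence interval. The fluorescent controls account for effects of illumination itself. We will check for an order effect and verify expression and fiber placement blind to intake. The estimate will be interpreted as the acute effect of suppressing this input.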